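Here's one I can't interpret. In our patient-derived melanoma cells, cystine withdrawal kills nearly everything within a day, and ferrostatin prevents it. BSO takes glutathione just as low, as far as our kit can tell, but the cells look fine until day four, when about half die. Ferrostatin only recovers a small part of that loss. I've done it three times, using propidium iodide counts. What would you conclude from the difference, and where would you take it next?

I'd conclude that cystine withdrawal causes ferroptosis, and that losing bulk glutathione isn't enough to reproduce it. The late BSO death looks mostly non-ferroptotic, although that part is less secure.

The likeliest explanation is that cysteine does more than make glutathione. BSO-treated cells still import cystine and can use it for coenzyme A, protective persulfides and iron-sulfur clusters, while thioredoxin covers much of glutathione's work. Withdrawal removes that supply too. The other good possibility is that the depletion isn't really equal. Both readings may be at your kit's floor, and BSO can leave a slowly declining mitochondrial pool or enough glutathione to keep GPX4 working.

Apoptosis is a good candidate for the late death, since pancreatic cancer cells that can't make glutathione can die that way. Results vary between labs, though, so it needs testing in your melanoma cells.

I'd first repeat the BSO time course with 1 µM ferrostatin replaced daily, alongside 0.5 µM liproxstatin-1, 20 µM Q-VD-OPh, and liproxstatin plus Q-VD. Full rescue by fresh ferrostatin or liproxstatin would mean this was ferroptosis after all and your protection wore off. Q-VD rescue with cleaved caspase-3 would indicate apoptosis, and better rescue by the pair would suggest a mixture. Add a 2 mM glutathione ethyl ester arm to check that death follows from glutathione loss. The ester doesn't always refill the pool, so measure intracellular glutathione before interpreting a failed rescue. Feed all wells equally, count floaters and absolute live cells, and read C11-BODIPY on days three and four, using eight hours of cystine withdrawal as a positive control.

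Then ask what keeps them alive early on. After 24 hours of BSO, add a low dose of erastin or a titration of auranofin, with and without ferrostatin. Rapid, rescuable death with erastin would show that cystine protects them beyond making glutathione, while strong auranofin synergy would implicate thioredoxin. Measuring glutathione and cysteine by LC-MS before death, with NEM in the extraction, will settle whether depletion really matches.

If neither death inhibitor helps at day four, look at respiration and aconitase activity on day three for mitochondrial failure. I'd also repeat the key comparison in a second patient line before building on it.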